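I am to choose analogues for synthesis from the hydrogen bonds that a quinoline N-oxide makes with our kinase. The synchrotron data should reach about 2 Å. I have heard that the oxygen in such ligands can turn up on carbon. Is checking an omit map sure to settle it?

Density reflects what the crystal holds, whatever we added. The shift is known in a bacterial IMP dehydrogenase, so our kinase deserves checking. An omit map applies regardless of cause, but it can be inconclusive. I will calculate it without ligand or site waters. Oxygen density adjoining nitrogen supports the N-oxide, while density 1.2–1.4 Å from a neighboring carbon indicates migration. Missing density means keeping the supplied compound and stating the uncertainty. I will deposit the supported species, report what was added and modeled, and base no N-oxide analogue on a migrated oxygen's contacts.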